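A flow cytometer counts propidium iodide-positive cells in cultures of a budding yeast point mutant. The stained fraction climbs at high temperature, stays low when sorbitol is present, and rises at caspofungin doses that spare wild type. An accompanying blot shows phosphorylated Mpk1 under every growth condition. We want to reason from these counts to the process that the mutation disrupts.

Approximate the cell as a shell with radius r, thickness h and turgor P. Wall stress is σ = Pr/(2h), and rupture admits dye when σ exceeds strength S. Counts therefore reflect Pr/(2hS), which cannot separate poor walls from high pressure. Either activates Mpk1, benefits from sorbitol and increases dependence on glucan synthesis.

Separate the terms experimentally. Compare Zymolyase lysis rates with wild type, measure intracellular glycerol per A600, and delete both GPD1 and GPD2. Slow digestion, elevated glycerol and suppression of all three phenotypes favor pressure. Rapid digestion, normal glycerol and no suppression favor defective walls. Require agreement, since neither S nor P is measured directly.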